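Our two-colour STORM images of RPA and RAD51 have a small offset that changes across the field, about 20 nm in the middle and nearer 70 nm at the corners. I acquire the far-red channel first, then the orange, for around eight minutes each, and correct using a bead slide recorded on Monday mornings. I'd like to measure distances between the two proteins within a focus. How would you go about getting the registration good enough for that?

I'd record a bead map every session and add fiducials to the sample. An offset that grows towards the corners is typical of chromatic aberration that your correction isn't capturing, while the central 20 nm could easily be drift between the two acquisitions. Around 10 nm residual error is a realistic target.

1. Let the microscope warm up for an hour or two, then image sparse 100 nm TetraSpeck beads with the same optics, camera region and buffer as your cells. Step the stage to collect several hundred positions covering the field.
2. Fit a second or third order polynomial, or a local weighted mean transform, and apply it to the localization coordinates. A simple shift can't correct field dependence, and an affine fit only handles the linear part.
3. Test the map on beads left out of the fit. If errors remain at the corners, use only the central region. If a fresh map works on beads but cells show a uniform offset, suspect drift.
4. Keep at least three fiducials visible in both channels in each field, using gold particles or dim beads, and engage the focus lock. Correct drift within each movie, apply the map, then remove the remaining shift using the fiducials. Keep far-red first, as the orange excitation bleaches it.
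5. Label one protein, such as RPA, with both colours and process it identically. The offset between its two centroids in each focus gives your practical error floor, including depth effects that coverslip beads miss.

Don't align the channels on the RPA and RAD51 foci themselves, as that can remove the separation you want. Report centroid distances or cross-correlation against the dual-label control, remembering that noise inflates small distances and antibody pairs add roughly 10 to 20 nm of uncertainty.

If drift still dominates, interleave the channels in short blocks. For separations below about 20 nm, I'd use spectral demixing of AF647 and CF680, or Exchange-PAINT with one dye, which largely eliminate chromatic error.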